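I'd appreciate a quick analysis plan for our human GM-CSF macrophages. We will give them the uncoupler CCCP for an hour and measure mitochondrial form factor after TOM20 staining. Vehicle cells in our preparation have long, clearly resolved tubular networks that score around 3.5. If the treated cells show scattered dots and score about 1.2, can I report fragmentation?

Yes. Form factor becomes ambiguous when controls are near-round dots and the score rises, since buds, unresolved clusters and elongation can all push it up. GM-CSF macrophages can have that baseline, but yours start with resolved tubules, and a fall as those turn into dots has its usual meaning.

Image vehicle and CCCP cells with the same settings, segment them identically, and calculate perimeter²/(4π × area) for each object. Summarize by cell and then by donor, and show representative fields. If the score drops as you describe, report mitochondrial fragmentation.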